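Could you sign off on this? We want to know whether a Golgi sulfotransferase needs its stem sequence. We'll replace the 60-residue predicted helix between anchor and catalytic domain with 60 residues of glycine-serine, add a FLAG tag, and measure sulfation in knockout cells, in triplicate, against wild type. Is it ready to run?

Everything hangs on a single wholesale replacement. Broad edits often break something besides their target, which then seems more important than it is. Stripping the aromatic residues from the protein TDP43's disordered segments stops droplet formation and impairs RNA splicing, yet a narrower edit stops droplets and largely spares splicing.

Your unintended change is geometry, since the flexible chain can reach over twice as far as the helix. You might blame the missing sequence for the resulting loss.

Add two constructs first, because equal residue numbers don't mean equal length. In one glycosyltransferase, both minimal and count-matched linkers lose activity that a half-length linker keeps. For your enzyme that's only a suspicion, so test 4, 32 and 60 residues, normalize activity to abundance, and let the most active replacement decide whether the sequence is needed.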